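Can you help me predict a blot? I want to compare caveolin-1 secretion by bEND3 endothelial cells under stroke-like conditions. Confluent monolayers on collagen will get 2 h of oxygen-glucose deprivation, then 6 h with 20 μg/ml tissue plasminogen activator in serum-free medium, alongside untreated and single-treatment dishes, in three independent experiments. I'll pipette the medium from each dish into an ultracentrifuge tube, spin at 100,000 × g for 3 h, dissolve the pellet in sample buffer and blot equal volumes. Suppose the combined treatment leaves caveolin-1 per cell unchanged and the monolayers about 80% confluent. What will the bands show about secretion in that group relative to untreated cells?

Let's ask what the antibody sees. It detects any caveolin-1 in the pellet, whether it came from secreted vesicles, apoptotic bodies, membrane fragments or whole cells. We are taking the medium straight to 100,000 × g without a clearing spin, so all of those end up in our sample.

Now we can size that up. The monolayer has gone from confluent to about 80%. Some of the gap may reflect retraction, and cells shed during deprivation may leave with the medium change, but cells lost over the next six hours stay in the medium we collect. Endothelial cells are very rich in caveolin-1, and vesicles released in six hours probably carry roughly a percent or less of the cellular pool. Detachment of even a few percent of the cells could therefore match or swamp secretion.

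What would we see if secretion didn't change at all? We would still get a stronger band from the damaged dishes, with unchanged caveolin-1 per attached cell. Equal loading volumes don't correct that, and the single treatments don't either, since the combination may simply injure more cells.

So we should expect a stronger band in the combined group, probably dominated by detached cells and debris, and it won't tell us whether secretion rose. We should first clear the medium at about 300, 2,000 and 10,000 × g, blot those pellets too, and then ultracentrifuge. We should also measure LDH release, check the final pellet for TSG101 and depletion of calnexin, and normalise to viable cell number.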